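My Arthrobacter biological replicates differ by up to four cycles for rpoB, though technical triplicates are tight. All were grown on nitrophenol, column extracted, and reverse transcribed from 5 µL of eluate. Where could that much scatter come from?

My best bet is unequal RNA input, since a fixed 5 µL carries every difference in yield into the cDNA. Four cycles is about 16-fold. Check in this order:

1. Measure the eluates by Qubit. If Cq tracks concentration, reverse transcribe equal masses, say 200 ng after DNase, with no-RT controls. Arthrobacter lyses reluctantly, so add bead beating if yields vary widely.
2. Repeat the RT with tenfold diluted RNA. A shift well below 3.3 cycles suggests inhibitor carryover, so repurify with an extra wash.
3. Compare harvest points, because rpoB expression falls as growth slows. Lag times on nitrophenol vary, so harvest at matched OD and residual substrate.

If more than about a cycle of scatter remains, check RNA integrity and test gyrB and recA as alternative references.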